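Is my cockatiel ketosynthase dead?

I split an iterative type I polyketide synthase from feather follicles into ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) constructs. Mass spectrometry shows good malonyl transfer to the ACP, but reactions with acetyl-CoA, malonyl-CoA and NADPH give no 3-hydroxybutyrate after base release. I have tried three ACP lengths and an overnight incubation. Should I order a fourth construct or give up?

It may be perfectly active. Once cut loose, an ACP can take up malonyl normally yet fail with its own ketosynthase, and further trimming may never help. Run *E. coli* holo-ACP, which naturally works as a separate protein, in parallel with yours at equal holo concentration. Verify ketosynthase priming and loading of both carriers. Ketosynthase-dependent product with only the bacterial ACP clears your enzyme and implicates its carrier. The precedent is slim, but the test is cheap. If both stay blank, question the ketosynthase fragment too and assay the full-length synthase.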